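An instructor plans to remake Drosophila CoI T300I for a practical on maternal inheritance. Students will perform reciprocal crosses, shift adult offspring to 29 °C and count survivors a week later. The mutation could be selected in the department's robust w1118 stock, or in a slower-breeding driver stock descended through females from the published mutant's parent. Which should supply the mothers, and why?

The exercise requires a phenotype, whereas selection guarantees only a change at one site. Where that phenotype also relies on a linked variant with no effect of its own, an equally healthy starting stock need not be an equivalent one.

The founding mothers provide all the linked mitochondrial variants. With w1118, offspring of both reciprocal crosses would probably survive, and students would see no evidence of maternal inheritance even though the mutation was being transmitted.

The driver stock is the better choice. T300I kills adults within five days at 29 °C when CoIII residue 109 is leucine, as in the original lineage, while the proline typical of w1118 and most stocks rescues them. The instructor should verify that the driver's mitochondrial coding sequence matches, including homoplasmic leucine, and cross its females to males carrying the mitochondria-targeted restriction enzyme. Both sites should be confirmed, and the lethality rehearsed, before the class.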